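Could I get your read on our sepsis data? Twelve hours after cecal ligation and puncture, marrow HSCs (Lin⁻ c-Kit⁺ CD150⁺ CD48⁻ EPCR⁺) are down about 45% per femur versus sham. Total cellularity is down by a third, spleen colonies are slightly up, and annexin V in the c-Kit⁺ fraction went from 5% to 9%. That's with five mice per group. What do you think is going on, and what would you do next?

I would suspect the EPCR gate before concluding that HSCs are lost. Your gate avoids Sca-1, which sepsis induces, but HSCs downregulate EPCR within hours of LPS or G-CSF, and may well do so after ligation and puncture. Lower cellularity could largely be neutrophils leaving, although HSC mobilization and some death remain possible. Annexin in bulk c-Kit⁺ cells mainly reflects progenitors.

I would do the following, in order:

1. Recount both groups per femur without requiring EPCR, and report it separately. A stable total with more EPCR⁻ cells suggests marker drift. Compare with and without Sca-1, if stained, and check for dimmer c-Kit and higher CD48.
2. Repeat at 12 and 72 hours with eight mice per group, counting HSCs the same way in marrow, blood and whole spleen. Peripheral gains support mobilization, whereas colonies mostly measure progenitors.
3. Measure annexin or active caspase-3 within the HSC gate.
4. If the deficit persists, competitively transplant equal femur fractions and read out at 16 weeks to test functional loss independently of markers.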